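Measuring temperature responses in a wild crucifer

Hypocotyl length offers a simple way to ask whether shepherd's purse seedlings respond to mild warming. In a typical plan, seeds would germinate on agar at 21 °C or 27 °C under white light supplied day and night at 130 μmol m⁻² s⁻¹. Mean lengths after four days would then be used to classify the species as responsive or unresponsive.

Similar lengths under this lighting would not show that the species is unresponsive. In Arabidopsis warmed from germination, bright continuous white light almost abolishes warm-induced elongation, whereas dim light allows length to more than double. Whether shepherd's purse does the same must be checked directly.

Grow it at both temperatures, at the planned intensity and at 10 μmol m⁻² s⁻¹, holding schedule and day length constant. Compare absolute lengths and percent increases. Keep the bright setting if it gives a strong response, and adopt the dim one if only that does.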